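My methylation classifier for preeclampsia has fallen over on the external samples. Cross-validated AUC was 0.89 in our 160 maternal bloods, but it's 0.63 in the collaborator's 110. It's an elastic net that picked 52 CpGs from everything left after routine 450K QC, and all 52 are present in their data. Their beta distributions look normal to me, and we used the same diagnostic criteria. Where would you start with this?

I'd first check whether the 0.89 was optimistic, which is easy with 160 samples, then look for differences between the cohorts. Normal beta distributions say little about your 52 probes. These are the causes I'd work through, in order.

- Your estimate may include leakage or batch confounding. Any outcome-based filtering, ComBat or tuning must happen inside nested cross-validation. Repeat it holding out whole chips or plates, and tabulate case status by batch. If AUC falls towards 0.63, you've explained most of the gap.
- The women may have been sampled differently. Compare gestational age at the draw, sampling before or after diagnosis, early versus late onset, labour and steroid treatment. The same diagnostic criteria guarantee none of these. Test the external subset most like yours.
- The model may be reading blood cell composition. Estimate cell fractions in both cohorts and see whether the score tracks neutrophils among controls. If so, retrain with adjustment, and confirm that both sites used the same blood fraction.
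- Some CpGs may be reading genotype, which transfers poorly across ancestries. Plot all 52 by cohort and case status, looking for two or three clumps, and check those for underlying variants even if they passed routine masks. Remove offenders and refit.
- Preprocessing may differ. Run both sets of IDATs through single-sample noob, and apply the model on the same beta or M scale with your training centring and scaling.

The quickest overall diagnostic is to plot each CpG's case-control difference in your cohort against theirs. General shrinkage towards zero suggests overfitting or cohort-wide confounding, a few heavily weighted outliers suggest probe problems, and preserved effects suggest a scoring error. Recalibrating the intercept won't help, because it leaves AUC unchanged.

Bootstrap the external AUC too, as its 95% interval is probably about 0.1 either way. If you have to rebuild, pool the cohorts and compare against a clinical model, but report the 0.63 and find a third cohort for validation.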